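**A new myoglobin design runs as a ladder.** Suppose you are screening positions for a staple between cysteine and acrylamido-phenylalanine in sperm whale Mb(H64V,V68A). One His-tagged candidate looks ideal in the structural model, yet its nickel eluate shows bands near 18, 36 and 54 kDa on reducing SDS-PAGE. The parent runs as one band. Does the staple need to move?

Change the purification first. For reasons still unknown, the tagged nickel route can give oligomers even with a well-placed staple. Support for this is sparse, so compare both routes on one gel.

Express the candidate untagged, bind it to a cation exchanger at pH 6.0, and elute with a gradient from 10 to 500 mM NaCl. Concentrate, incubate overnight near pH 8.5, and return to pH 7.0. Check closure by mass spectrometry with iodoacetamide, which adds 57 Da to unstapled cysteine. Keep the site if it yields fully stapled monomer with adequate stability and activity.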